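A pharmacologist would naturally assume that offering cells a second substrate speeds the export of a preloaded one, by helping the transporter to cycle. With the drug transporter OCT1, export can slow instead. One possible explanation is that the added compound accumulates inside and obstructs the inward-facing site.

A biochemist might equally expect that keeping efficient natural transfer RNAs alongside laboratory transcripts would improve cell-free translation. Yet the natural molecules can capture codons assigned to the transcripts, probably aided by their chemical modifications. In each case, an ingredient included to help appears to take up something that another participant requires.

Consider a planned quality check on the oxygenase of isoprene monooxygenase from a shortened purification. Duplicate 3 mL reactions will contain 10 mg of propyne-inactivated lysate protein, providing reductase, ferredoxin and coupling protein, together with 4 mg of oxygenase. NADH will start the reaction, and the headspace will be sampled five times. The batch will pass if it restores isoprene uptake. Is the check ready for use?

The helpful ingredient is now the oxygenase, and the partner proteins stand where the transporter sites and codons stood. Unlike those cases, there is no foreign rival to remove, because the enzyme competes with itself. Its surplus probably ties up scarce partners, particularly coupling protein, leaving fewer working complexes. The total rate can fall so far that both a good batch and a good purification method are rejected.

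Analogy cannot supply the threshold, but for this enzyme 0.25 mg per mg of lysate protein can already fail, and the plan uses 0.4. Begin near 0.1, treating that as a thinly supported starting point, and test 0.25, 0.5, 1 and 2 mg per reaction. Run inactivated and mock-treated lysate alongside. If no dose restores uptake, add ferredoxin and coupling protein equimolar with the oxygenase before failing the batch.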